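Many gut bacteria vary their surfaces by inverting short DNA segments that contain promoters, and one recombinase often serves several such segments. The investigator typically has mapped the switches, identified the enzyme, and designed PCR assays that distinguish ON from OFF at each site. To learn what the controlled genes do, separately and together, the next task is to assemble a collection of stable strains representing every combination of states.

Promoter orientations in a culture are often far from evenly mixed, and deleting the recombinase merely preserves what was there. Deletants thus tend to have the majority combination. Finding one of frequency p with 95% probability takes n = ln(0.05)/ln(1 − p) independent clones, about 300 at 1%. Colonies from a shared integrant can be less varied still. Independent deletions are a sensible route mainly when the wild type is balanced.

The remedy is to restore switching temporarily. Recombinase supplied from a plasmid can remove the natural bias, so a single parent can yield even the rare combinations.

Begin with any confirmed markerless deletant. Introduce a replicating shuttle plasmid carrying the intact recombinase gene behind a functional promoter. An integrating vector is unsuitable because the gene must later leave. Grow with selection, and compare orientation PCRs with those of the parent and wild type. If either orientation of any switch remains scarce, passage further or alter expression.

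Next, grow several independent cultures without antibiotic, plate, and patch to find sensitive colonies, continuing passage if there are few. Each cured cell is locked again. Type all its switches, sizing the screen with the formula and frequencies from qPCR or an initial batch. Restreak and store several independent isolates of each combination.

Validate the collection by PCR for absence of plasmid and recombinase gene, and for single orientations after passage. Sequence the switches, as extra inverted repeats have been associated with weaker transcription. Quantify every controlled transcript in every combination, since the loci may affect each other, and look for aggregation before comparing optical densities.

Bias removal rests on endpoint PCR for one enzyme in one species, and its mechanism is unproven. Calibrate curing times and screen sizes locally. Allelic exchange is the fallback for incurable plasmids or missing combinations. Locking fails wherever another recombinase acts on the same sites.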